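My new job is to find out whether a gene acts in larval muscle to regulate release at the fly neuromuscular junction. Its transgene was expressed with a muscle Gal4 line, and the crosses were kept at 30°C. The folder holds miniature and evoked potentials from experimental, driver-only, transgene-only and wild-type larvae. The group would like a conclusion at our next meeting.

It is tempting to ask that the experimental larvae differ from every control, but my controls may not share a baseline. At this temperature the driver can take about a third off quantal size, with release rising by about half to cover it. If the transgene prevents that rise, quantal content will look wild type and I will miss the effect.

So I will calculate mean EPSP over mean mEPSP per junction and start with driver versus wild type. Those rough sizes rest on one laboratory's work, and I need my own. Transgene-only versus wild type will tell me about leak or insertion effects.

The real test is against the driver. I will express quantal size and content as fractions of its values, m and q. If m falls, full compensation means q is near 1/m. If m holds and q drops, either compensation or baseline release has suffered.

Any conclusion stays provisional, because heat plus impaired receptors can defeat compensation. I will set up crosses at 25°C today and verify expression in them.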